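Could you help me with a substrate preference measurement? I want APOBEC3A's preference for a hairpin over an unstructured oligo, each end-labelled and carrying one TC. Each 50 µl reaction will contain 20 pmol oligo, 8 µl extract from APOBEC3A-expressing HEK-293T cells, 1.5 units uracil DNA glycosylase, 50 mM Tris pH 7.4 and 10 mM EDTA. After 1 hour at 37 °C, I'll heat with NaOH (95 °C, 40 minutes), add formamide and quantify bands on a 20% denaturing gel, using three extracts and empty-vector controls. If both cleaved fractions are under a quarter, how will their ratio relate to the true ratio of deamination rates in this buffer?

Following the labelled oligo from tube to band, its first alternative fate is to be degraded or bound by something in the extract. The 10 mM EDTA suppresses magnesium-dependent nucleases, and your empty-vector lanes will reveal residual cutting. Single-strand binding proteins could favour the unstructured oligo, but 20 pmol should greatly exceed what a few microlitres of ordinary extract can sequester.

Once deaminated, the oligo must lose its uracil or it will be counted as substrate. This deserves attention because uracil DNA glycosylase can work considerably more slowly on tight loops, which would understate the hairpin preference. However, by the common unit definition, 1.5 units releases roughly 90 pmol per minute, while you make under 5 pmol of uracil in an hour. That is about a thousandfold nominal excess. Even allowing for subsaturating substrate and a loop processed tens of times more slowly, excision should keep up. Forty minutes in hot alkali then breaks essentially all the abasic sites in either oligo. Each molecule retains one label, and product and substrate share a lane, so handling losses cancel.

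The remaining distortion is substrate depletion, which slows the faster reaction more. With first-order kinetics, rate is proportional to −ln(1 − f), where f is the cleaved fraction. At 25% cleavage, the fraction understates that value by about 13%, and by less if the enzyme is near saturation. For example, fractions of 0.24 and 0.04 give a ratio of 6.0, against 6.7 after correction.

Your background-subtracted ratio should therefore closely match the true deamination rate ratio in this extract and buffer at 400 nM oligo, understating the preference by at most about 13% through depletion. Go ahead as planned, keep the weaker band clearly above background, and use the ratio of −ln(1 − f) values if you want to correct for that small compression.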